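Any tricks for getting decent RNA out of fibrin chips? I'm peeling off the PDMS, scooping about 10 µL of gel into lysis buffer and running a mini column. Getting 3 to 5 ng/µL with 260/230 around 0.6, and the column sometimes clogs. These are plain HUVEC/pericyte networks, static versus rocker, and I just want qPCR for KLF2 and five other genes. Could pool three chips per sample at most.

I'd switch to TRIzol and get the gel fully dispersed, because undissolved fibrin is probably blocking the column and costing you RNA. The 260/230 is less worrying than it looks, since at 3 to 5 ng/µL a trace of guanidine dominates the reading. Your existing samples may well amplify.

1. Drain the medium, peel the chip and put the gel straight into 500 µL TRIzol, pooling two or three chips. Take chips off the rocker one at a time, because KLF2 message falls quickly once flow stops.

2. Grind with a pellet pestle or bead mill, leave for five minutes, then spin at 12,000 g for five minutes and keep the supernatant.

3. Add 100 µL chloroform, shake, and spin at 12,000 g for 15 minutes at 4°C.

4. Mix the aqueous phase with an equal volume of 70% ethanol and load a micro column. Include DNase, an extra ethanol-based wash and a dry spin, then elute in 14 µL. Without micro columns, precipitate with isopropanol and 10 µg glycogen, and wash twice with 75% ethanol.

5. Quantify with Qubit or RiboGreen and reverse transcribe equal amounts. About 20 to 50 ng should cover six genes plus references in triplicate. A fivefold cDNA dilution should come up about 2.3 cycles later, and a much smaller shift suggests inhibition.

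If you'd rather avoid phenol, add a ten-minute proteinase K digestion at 55°C, following a fibrous tissue kit protocol, and spin before loading. I'd only release live cells with nattokinase if you need to sort them, since expression can drift during digestion.

Use two stable reference genes, such as RPLP0 and TBP, and check PECAM1 or CDH5 too, because a change in the ratio of HUVECs to pericytes could masquerade as a KLF2 response.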